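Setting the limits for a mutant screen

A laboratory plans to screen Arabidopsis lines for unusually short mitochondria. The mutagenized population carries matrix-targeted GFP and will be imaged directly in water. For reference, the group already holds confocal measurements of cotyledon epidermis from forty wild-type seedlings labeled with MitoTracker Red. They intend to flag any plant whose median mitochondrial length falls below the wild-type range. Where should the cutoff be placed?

The cutoff needs a new reference, taken from unstained seedlings of the parental GFP line. MitoTracker Red can make Arabidopsis mitochondria appear larger and more elongated than fluorescent proteins do. A limit drawn from the existing images could therefore sit too high and fill the candidate list with normal plants. Adding more stained seedlings would only reproduce the same shift.

Grow the parental line beside the screening population, with the same light history, and image the same cell layer. Segment all images with one set of parameters and calculate a median length for each seedling. Place the cutoff at a low percentile of the parental medians, chosen according to how many false leads you can afford. The fifth percentile, for example, will flag about one normal plant in twenty.

Do not rescale the old values with a borrowed correction factor. Evidence for the dye effect is limited, and its size must be measured locally by comparing stained and mock-stained reporter seedlings. Finally, because reporters can also disturb shape, confirm important candidates with an outer membrane marker.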